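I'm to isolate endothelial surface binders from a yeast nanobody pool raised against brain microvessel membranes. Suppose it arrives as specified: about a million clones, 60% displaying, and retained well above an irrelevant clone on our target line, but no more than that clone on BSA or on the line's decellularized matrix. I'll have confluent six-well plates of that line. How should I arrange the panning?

Scraping collects everything in a well, and a pooled count assigns bystanders to the target. Delivery to an epithelial sheet gets overstated that way, when flow cytometry includes positive cells that were merely lying on top.

My bystanders would be yeast attached to deposited matrix. Microvessel immunogens can yield more of those than true surface binders, which would call for subtraction on the cells' own matrix every round. But that requires a pool that binds this matrix appreciably, and mine is specified at background on that very material. A collagen result wouldn't have told me as much.

I'll pan directly, then. I'll block for 30 minutes in PBS with 1% BSA, cover the diversity tenfold, rock for two hours at 4°C, wash three times, and scrape into SD-CAA for counting and regrowth.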